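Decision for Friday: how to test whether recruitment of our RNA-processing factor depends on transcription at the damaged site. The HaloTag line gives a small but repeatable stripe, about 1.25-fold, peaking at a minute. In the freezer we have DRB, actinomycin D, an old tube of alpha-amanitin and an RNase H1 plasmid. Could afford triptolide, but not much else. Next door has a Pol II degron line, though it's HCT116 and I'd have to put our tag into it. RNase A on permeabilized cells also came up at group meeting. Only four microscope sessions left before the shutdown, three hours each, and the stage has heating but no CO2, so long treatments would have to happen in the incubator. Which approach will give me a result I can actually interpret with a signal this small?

I'd buy the triptolide and use DRB as the second, reversible test, both in your existing Halo line. They stop Pol II by different mechanisms, and recovery after DRB washout is persuasive even with a small signal.

1. In session one, compare DMSO with 1 µM triptolide for one to two hours.
2. In session two, compare DMSO, 100 µM DRB for two hours, and DRB followed by a 30 to 60 minute washout.
3. Use sessions three and four to repeat all four conditions, giving three independent days for each.

Stagger treatments in the incubator, then image in HEPES-buffered medium for no more than 30 minutes per dish. Keep the drugs present, especially DRB, which reverses within minutes. Aim for 15 to 20 cells of similar brightness per condition each day, shooting several per field and imaging every five seconds for three minutes. Confirm inhibition in parallel dishes with EU labelling or qPCR for a pre-mRNA.

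Your stripe may be small because most of the factor is busy on RNA. Both drugs could then free it while also removing binding sites, so an unchanged or stronger stripe wouldn't rule out a contribution from local transcription. Check by FRAP on a few undamaged nuclei per dish, where release should speed recovery. If you can borrow spliceostatin A, try 100 nM for an hour, since a stronger stripe after blocking splicing also suggests release.

Choose your readout beforehand, such as mean enrichment from 45 to 90 seconds, and compare with the same day's control. Check your existing scatter: with a cell-to-cell SD around 0.1, losing half the response should be detectable, but a modest reduction may not be. Inhibition also rounds up speckles, so measure outside them. Stain for gamma-H2AX to check that damage signalling is comparable.

If triptolide doesn't arrive, actinomycin D at 1 µg/ml for an hour is the fallback, though it intercalates and causes damage signalling itself. I'd skip the amanitin, which is slow, and RNase A, since permeabilization could erase your signal. RNase H1 is the follow-up for R-loops, and the degron is worth building after the shutdown.

Loss with both drugs despite equal or higher mobility, with recovery on washout, would be good evidence that recruitment needs ongoing transcription. Both act across the nucleus, so proving the requirement is local will eventually take a break at an inducible gene.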